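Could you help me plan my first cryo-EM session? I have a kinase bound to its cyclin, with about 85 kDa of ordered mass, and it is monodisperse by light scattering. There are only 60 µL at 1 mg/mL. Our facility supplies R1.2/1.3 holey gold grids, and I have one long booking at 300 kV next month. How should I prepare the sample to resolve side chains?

Your main risk is that the particles all present one face. This happens in your protein's family, light scattering cannot predict it, and it streaks the map. Detergent could demand several times more protein, while tilting lengthens the path through the ice.

1. Order the lysine-rich, 21-residue additive peptide resembling cyclin B1's amino terminus now. Regard lookalikes as untested.
2. Bring the complex to 0.4 mg/mL in 40 mM HEPES pH 7.9, 200 mM KCl and 2 mM MgCl₂.
3. Split it on ice and give one portion 200 µM peptide. Support for the additive is still slim, so freeze both.
4. Put 4 µL on each plasma-cleaned grid at 5 °C and 100% humidity, blot for 1–2 seconds and plunge.
5. Before your booking, take 500 or more movies per condition through 3D refinement. Compare angular spread and directional resolution, and keep only grids giving varied views and no streaks.

If neither passes, consider trimming flexible domains before turning to detergent or tilt. In the final map, check for bound additive.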